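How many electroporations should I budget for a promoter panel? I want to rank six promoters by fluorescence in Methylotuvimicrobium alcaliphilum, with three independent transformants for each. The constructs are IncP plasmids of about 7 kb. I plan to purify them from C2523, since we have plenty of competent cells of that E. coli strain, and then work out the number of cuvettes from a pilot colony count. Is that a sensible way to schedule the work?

Move the constructs into TOP10F before you run the pilot or order cuvettes. C2523 has Dam but lacks Dcm, and a plasmid that transforms M. alcaliphilum when purified from Dam⁺ Dcm⁺ TOP10F gives no colonies when purified from C2523. The absent methylation is probably responsible. Going fully unmethylated is no cure, since DNA from Dam⁻ Dcm⁻ GM272 fails too. Your pilot could therefore return a zero that tells you nothing about your promoters and gives you no basis for a budget.

Here is how I would proceed.

1. Transform each construct into TOP10F and purify fresh plasmid. Trace the source of any tube someone gives you. DH10B should be a fair substitute given its genotype, whereas I would be wary of JM110, INV110 and BL21, which is naturally Dcm⁻.
2. Wash the methanotroph cells in autoclaved Milli-Q water.
3. Add 1 µg of plasmid and pulse at 1.8 kV in a 1 mm cuvette. Treat another aliquot identically without DNA.
4. Let the cells recover for 12 hours, then plate all of them on selective medium.
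5. Confirm that the control is blank and that the colonies carry your construct.

This procedure suits several IncP vectors of roughly 5 to 8 kb. Expect tens of colonies per microgram at best, which leaves little room for any loss of efficiency.

Your particular plasmids might respond differently to the source host. If using C2523 would save real effort, prepare one construct in both strains and electroporate 1 µg of each side by side, three times, with a no-DNA control and everything plated. Let a consistent advantage settle the choice.

Otherwise, three separate pulses per construct means 18 cuvettes, plus controls and spares for empty plates. Start with that budget, and make all six preparations in TOP10F.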